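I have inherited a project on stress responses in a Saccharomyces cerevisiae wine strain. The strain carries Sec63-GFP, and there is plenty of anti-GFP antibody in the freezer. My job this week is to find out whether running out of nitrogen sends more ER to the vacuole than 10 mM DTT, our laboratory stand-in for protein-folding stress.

Normally I would compare free GFP on blots, but DTT can block vacuolar proteases, leaving delivered reporter intact and possibly inverting my ranking. Counting autophagosomes would also shortchange DTT, because in this species it sends ER whorls straight into the vacuole.

I will therefore image time-matched cultures with a vacuole lumen marker, since GFP glows whether cut or not. My score will be background-corrected vacuolar fluorescence over whole-cell fluorescence, minus the untreated ratio. That score is unvalidated and sensitive to pH, so I will check a close result by electron microscopy.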